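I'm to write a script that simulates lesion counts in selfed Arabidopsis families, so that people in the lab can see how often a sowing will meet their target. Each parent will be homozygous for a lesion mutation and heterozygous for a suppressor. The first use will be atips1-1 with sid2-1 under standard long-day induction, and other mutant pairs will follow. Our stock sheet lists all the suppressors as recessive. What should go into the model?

The input that matters most is what heterozygotes do, since they are half of each family. I can't take that from the stock sheet. One copy of sid2-1 prevents visible lesions in atips1-1, so hard-coding recessiveness would triple the predicted count on the very first run.

I'll draw zero, one or two suppressor alleles with probabilities 1/4, 1/2 and 1/4, then assign lesions with probabilities a, b and c respectively. The overall fraction is p = a/4 + b/2 + c/4. For our first pair, a = 1 and b = c = 0, so 120 plants should average 30 lesioned and reach 20 in nearly all runs. That makes a handy test of the code.

I'll report genotypes among clean plants too, so users see that two thirds are heterozygous here and need sorting out by PCR.

Other pairs may behave differently. For those, the script will ask for frequencies from a small induced, genotyped family whose single-mutant controls formed lesions. Without them, it will budget lesioned plants at p = 0.25 and mark that as an assumption.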